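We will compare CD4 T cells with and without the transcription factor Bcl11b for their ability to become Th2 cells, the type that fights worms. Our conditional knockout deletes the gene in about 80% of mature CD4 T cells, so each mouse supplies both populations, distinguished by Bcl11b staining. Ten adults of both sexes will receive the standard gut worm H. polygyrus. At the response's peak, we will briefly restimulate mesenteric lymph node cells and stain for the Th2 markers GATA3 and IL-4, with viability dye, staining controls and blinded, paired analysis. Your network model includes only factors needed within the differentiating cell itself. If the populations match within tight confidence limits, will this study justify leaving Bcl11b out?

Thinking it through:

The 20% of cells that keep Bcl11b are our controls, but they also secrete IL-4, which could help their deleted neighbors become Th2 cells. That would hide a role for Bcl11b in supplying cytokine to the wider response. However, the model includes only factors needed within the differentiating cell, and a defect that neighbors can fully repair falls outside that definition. But influence runs both ways, and the deleted cells outnumber our controls four to one. What happens to the controls if that majority cannot become Th2 cells? IL-4 induces GATA3, and much of it comes from the responding T cells themselves. Losing most of the producers could leave perfectly capable cells without enough signal to differentiate. We would see equally low GATA3 and IL-4 in both gates, with one population lacking the factor and the other lacking the cytokine. Our design includes no normally responding animal, so we could not distinguish that shared failure from shared success.

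This study therefore cannot justify dropping Bcl11b, however tight the match. That ambiguity is certain, although the cytokine shortage is only a possibility. We should reconstitute irradiated hosts with equal parts of distinguishable control and knockout marrow, so that roughly 60% of CD4 cells keep the gene, and wait eight weeks before infection. Provided the control donor cells respond robustly, a deficit in their Bcl11b-negative neighbors would show an intrinsic requirement, while a match would support omission.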